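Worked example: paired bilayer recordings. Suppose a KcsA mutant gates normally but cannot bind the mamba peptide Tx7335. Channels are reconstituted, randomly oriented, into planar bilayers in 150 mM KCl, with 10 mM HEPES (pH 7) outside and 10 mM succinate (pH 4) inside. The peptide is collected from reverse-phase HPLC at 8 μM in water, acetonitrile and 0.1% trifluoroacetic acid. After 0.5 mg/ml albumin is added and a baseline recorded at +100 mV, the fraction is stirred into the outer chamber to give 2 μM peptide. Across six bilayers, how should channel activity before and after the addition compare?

Activity should rise after the addition, even though the mutant cannot bind the peptide, because the fraction acidifies the outer chamber.

Going from 8 μM to 2 μM is only a fourfold dilution. Since 0.1% trifluoroacetic acid is about 13 mM, the chamber receives roughly 3 mM strong acid. HEPES has a pKa near 7.5, so at pH 7 only about a quarter is in the basic form, or roughly 2 mM after dilution. The acid exhausts this, and the albumin absorbs little more. The outer pH should fall to roughly 4.

KcsA opens when its cytoplasmic face is acidified. At baseline, only channels with that face towards the inner chamber are active. Afterwards, the oppositely oriented channels can open too, so bilayers containing them will show more openings, by an amount that depends on their number. The acetonitrile may also disturb the membrane.

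To test the peptide itself, lyophilize it, redissolve it in recording buffer, check the pH and run a matched blank. The mutant's activity should then be unchanged.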